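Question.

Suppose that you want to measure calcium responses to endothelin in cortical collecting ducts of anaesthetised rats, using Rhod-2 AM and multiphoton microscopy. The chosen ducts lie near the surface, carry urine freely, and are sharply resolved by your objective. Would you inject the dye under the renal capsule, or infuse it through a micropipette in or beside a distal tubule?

Model answer.

Imaging depth is the usual worry, but these ducts are already well resolved. What matters is the tissue between dye and cell, since anything sheltered from a method tends to be scored as absent. Hand-ground kidney stones can culture falsely negative, probably because microbes stay locked in coarse fragments. Here, unloaded cells would give flat traces and seem to ignore endothelin.

In mice, subcapsular dye loads proximal tubules but barely labels collecting ducts, even with export inhibited, probably through poor access. That is only a suspicion in rats, so pilot both routes and compare duct cytoplasm with uninjected regions. I would favour micropuncture, starting at about 10 µM and waiting 30 minutes. Loaded mouse ducts can also produce spontaneous threefold peaks, so include vehicle controls and a baseline as long as the response window.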